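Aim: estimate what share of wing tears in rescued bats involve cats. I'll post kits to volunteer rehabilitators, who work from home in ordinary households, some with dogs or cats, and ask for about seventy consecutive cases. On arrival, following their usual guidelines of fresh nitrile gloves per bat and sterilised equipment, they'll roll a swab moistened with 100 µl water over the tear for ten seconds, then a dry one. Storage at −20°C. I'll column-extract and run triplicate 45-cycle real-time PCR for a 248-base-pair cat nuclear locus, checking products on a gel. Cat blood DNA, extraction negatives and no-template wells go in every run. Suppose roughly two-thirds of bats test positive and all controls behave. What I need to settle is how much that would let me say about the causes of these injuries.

The result would support cat involvement in roughly two-thirds of these rescued bats with torn wings, with a rough 95% interval of 55–77%. That would make cats a likely major cause of such injuries among admissions.

Could the rehabilitators' own cats supply the DNA? Laboratory negatives would not reveal that, but the opportunity is small. Bats are swabbed on arrival with fresh gloves and sterilised equipment, only some homes have cats, and a nuclear target is much less readily detected in stray hair than a mitochondrial one. Saliva from a bite is a far richer source. An occasional stray positive is possible, but explaining about 47 would require routine transfer despite those precautions, so I would not expect it to change the conclusion.

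I'll report the figure as the share with evidence of cat contact, since a cat can pick up an already injured bat and grooming can remove DNA after a real attack. It applies to bats that reach rehabilitators, and leaves the causes in negative cases unassigned.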